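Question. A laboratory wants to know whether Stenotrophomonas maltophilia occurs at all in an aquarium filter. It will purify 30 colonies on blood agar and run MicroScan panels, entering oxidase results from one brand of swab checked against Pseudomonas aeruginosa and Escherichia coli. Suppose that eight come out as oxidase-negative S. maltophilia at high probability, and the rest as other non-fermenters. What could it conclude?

Model answer. All the identifications depend on one maker's reagent, and products sold for the same test can disagree on samples unlike their controls. Some oxidase products read S. maltophilia as positive, which is enough to make MicroScan report a different non-fermenter. Some of the other 22 colonies might therefore be S. maltophilia too.

To change a conclusion, however, those missed colonies would have to matter, as they would in an estimate of abundance or a claim of absence. This laboratory asks only about presence. The eight identifications were made with negative entries, so they are untouched by that error, and finding more would give the same answer.

It can report that S. maltophilia was recovered from the filter, with the usual confidence of a biochemical identification and no further oxidase testing.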